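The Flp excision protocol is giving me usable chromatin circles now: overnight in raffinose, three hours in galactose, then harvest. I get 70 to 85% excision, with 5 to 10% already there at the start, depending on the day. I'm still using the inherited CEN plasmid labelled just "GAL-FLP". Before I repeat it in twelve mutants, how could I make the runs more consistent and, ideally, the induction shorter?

I'd integrate a single, sequence-verified copy of FLP under full-length GAL1 and induce at a fixed, low cell density. CEN plasmids vary in copy number and are missing from some cells even under selection, which could explain much of your 70 to 85% ceiling. To check, plate a culture at harvest on YPD and replica plate onto selective medium. If the plasmid-free fraction roughly matches the unexcised fraction, integration should help.

First, send the plasmid for whole-plasmid sequencing, since the label tells you neither the promoter version nor the Flp variant. A weakened promoter such as GALL or GALS would make full GAL1 an easy gain in speed. If it is GALL, the swap may also lower your starting excision: despite being weaker, GALL leaks more in raffinose, probably because it lacks one of the paired Gal4 sites needed for full Gal80 repression. Compare time-zero excision with both constructs to check. Wild-type Flp works well at 30°C, so thermostable FLPe mainly matters if you need warmer conditions.

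The starting 5 to 10% probably comes from leaky expression in raffinose, or from the native 2-micron plasmid, which makes its own Flp. Test your target strain without GAL-FLP, and check for 2-micron by PCR. If it excises anyway, use a cir0 background. Otherwise, keep stocks and starters in 2% glucose, begin with a colony confirmed as unexcised, and limit raffinose growth to one consistent overnight. Filter-sterilise the raffinose, since autoclaving can hydrolyse it.

For speed, dilute the starter enough that glucose carryover is negligible and the culture reaches OD600 0.4 to 0.6 without saturating, then add galactose to 2% at 30°C. Sample at 0, 30, 60, 90, 120 and 180 minutes, measure loss of the unexcised junction by qPCR against an unaffected locus, and take the earliest point on the plateau. Ninety minutes to two hours is a reasonable target.

If some mutants induce poorly in galactose, an estradiol-responsive activator such as GEV can drive the same promoter without a sugar change, though you should recheck the background. If rebuilding twelve strains is too slow, keep the plasmid under selection throughout and standardise the cultures. Either way, run wild type in every batch and measure starting and final excision for each mutant.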